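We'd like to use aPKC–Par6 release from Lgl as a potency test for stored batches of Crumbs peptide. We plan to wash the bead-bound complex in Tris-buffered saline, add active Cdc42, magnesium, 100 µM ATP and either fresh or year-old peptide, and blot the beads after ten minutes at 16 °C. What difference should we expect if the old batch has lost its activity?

Your test assumes that a clean-up step removes only what you meant it to. Such steps often take vulnerable components as well, while robust ones stay and suggest that all is well. When protease is used to shave bacteria, for example, it can enter leaky cells and digest soluble internal proteins, although an anchored control survives, possibly by being less accessible.

For you, the proteins remain on the beads, but the stalled kinase probably loses its ADP. Crumbs and Cdc42 seem to act by speeding that nucleotide's slow departure, which leaves them little to do. Expect hardly any difference, then, and a dead batch could pass. The isolated complex behaves as largely nucleotide-free, and ATP without any regulator releases about 80% within a few minutes.

Put the stall back before testing. Give the beads 10 µM ADP in buffer with 10 mM MgCl2, trying a quarter of an hour. Add Cdc42 and peptide, then immediately 100 µM ATP, and sample between 2.5 and 15 minutes at 16 °C. Include a no-peptide control, which a dead batch should resemble. As potency testing is a new use, also check that dilutions of fresh peptide give distinguishable rates, since 100 µM may be saturating.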